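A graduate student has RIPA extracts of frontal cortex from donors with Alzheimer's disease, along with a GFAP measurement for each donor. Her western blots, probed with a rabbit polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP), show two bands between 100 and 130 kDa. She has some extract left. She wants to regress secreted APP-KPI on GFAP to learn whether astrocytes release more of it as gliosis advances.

**1. Should the summed bands enter the regression?**

No. The band near 100 kDa can go unrecognised by both sAPPα and sAPPβ antibodies, and may be immature APP or APLP2. If it varies with gliosis, including it could create or hide a slope. Evidence on this band is limited, so she should check her own extracts.

**2. Which value belongs there?**

She should co-probe a 7.5% gel with anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels, running anti-sAPPβ in parallel lanes. She then measures only the KPI band overlapping the upper sAPPα band, using a fixed-size box that ends at the intensity minimum above the 100 kDa band. After background subtraction and loading normalisation, that value enters the regression. The lower band is recorded separately.

**3. Would a positive slope demonstrate astrocytic secretion?**

It would not. RIPA extracts retain full-length APP, which migrates with the secreted forms, so the slope describes pooled APP-KPI. A secretion claim needs the same relationship in the upper band detected by a cleavage-specific antibody. Even then, blots cannot identify the source cells.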